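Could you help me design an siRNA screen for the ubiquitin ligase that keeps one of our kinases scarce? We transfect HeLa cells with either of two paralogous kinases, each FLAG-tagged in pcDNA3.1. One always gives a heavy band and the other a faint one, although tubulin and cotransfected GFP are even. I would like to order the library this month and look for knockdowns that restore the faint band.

Your whole case for degradation comes from one backbone. A vector can restrict one coding sequence far more than its paralog, which tubulin and GFP cannot reveal, so there may be no ligase to find.

Before ordering, move both kinases into a vector with a different 5′ untranslated region, preserving tags and Kozak sequences. Blot all four constructs together and calculate the loading-normalized faint/strong ratio within each vector. If it approaches one in the new backbone, reconsider the screen. If the gap persists, measure mRNA and turnover before committing.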